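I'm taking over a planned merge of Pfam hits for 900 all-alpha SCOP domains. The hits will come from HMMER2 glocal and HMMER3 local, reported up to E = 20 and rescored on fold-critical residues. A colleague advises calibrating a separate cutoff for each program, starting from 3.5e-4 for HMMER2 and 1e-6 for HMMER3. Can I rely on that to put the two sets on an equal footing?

Yes, for the error measure I calibrate on. In this kind of search, HMMER3's wrong hits look more significant, so passing equal fractions takes a cutoff around 100 to 1,000 times tighter. A single threshold won't do that. At my reporting limit, the suggested values each pass about a tenth of that program's wrong hits.

They won't give me equal numbers of errors, because HMMER2 will still supply about three times as many. Nor do they tell me how many right hits I'll sacrifice. So the pair is a starting point, and I have to choose the target.

For this merge, I want equal fractions, at one in ten. I'll put 300 of the domains through both searches and the rescoring, link each superfamily to all its models, and label other hits wrong. Any strong ones that prove to be real relatives get relabelled. At cutoffs around the suggested pair, I'll note the fraction passing, errors per query and right hits lost. Then I'll merge using whichever value brings each program to one in ten.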